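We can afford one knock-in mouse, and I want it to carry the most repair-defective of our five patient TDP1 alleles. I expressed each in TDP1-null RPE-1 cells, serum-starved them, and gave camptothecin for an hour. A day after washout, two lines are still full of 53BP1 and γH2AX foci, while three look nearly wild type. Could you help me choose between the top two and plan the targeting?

Keep all five candidates for now. Both markers can fade in one genotype while its DNA stays broken, so your worst allele could look nearly normal.

Run neutral comets on all five, wild type and empty vector, alongside foci at the same dose. Sample before treatment, at washout and at 24 hours, in three independent experiments. Rank by treated minus vehicle mean tail moment at 24 hours, leaving indistinguishable alleles tied. Evidence for reversed rankings is limited, but this tests your own lines. Check that expression is comparable, then target the allele leaving the most breaks.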